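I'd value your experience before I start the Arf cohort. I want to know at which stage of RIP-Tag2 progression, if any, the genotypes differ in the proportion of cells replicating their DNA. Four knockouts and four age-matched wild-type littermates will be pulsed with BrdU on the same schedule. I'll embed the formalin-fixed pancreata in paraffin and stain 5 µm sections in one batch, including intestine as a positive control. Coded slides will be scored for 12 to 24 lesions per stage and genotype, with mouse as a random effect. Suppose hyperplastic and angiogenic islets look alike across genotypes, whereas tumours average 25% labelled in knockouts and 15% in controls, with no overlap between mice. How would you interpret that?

Let's start with what BrdU reports. It marks only S phase, so we could miss changes elsewhere in the cycle. But we asked what proportion of cells are replicating DNA, and that is what a short pulse measures. Its toxicity needs longer than such a pulse to reshape the population.

Next we follow the tissue. Formalin masks the epitope, and the heat or acid that exposes it can weaken the nuclear counterstain, costing us cells in the denominator. To turn 15% into 25%, we would have to lose 40% of nuclei, all unlabelled, in knockouts alone. With shared processing and one staining batch, that is implausible.

Could knockout tumours simply receive more BrdU through better vessels? It is a small, diffusible molecule, these tumours are richly vascular, and we score nuclei as positive or negative. Delivery would have to fail across large viable areas of control tumours, which is unlikely.

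So we take the result as it stands. Arf loss is associated with a higher S-phase fraction at the tumour stage, by ten percentage points or about 1.7-fold, consistently across mice, with no detectable difference in hyperplastic or angiogenic islets. That establishes more cells replicating DNA, without by itself establishing faster cycling or net growth.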